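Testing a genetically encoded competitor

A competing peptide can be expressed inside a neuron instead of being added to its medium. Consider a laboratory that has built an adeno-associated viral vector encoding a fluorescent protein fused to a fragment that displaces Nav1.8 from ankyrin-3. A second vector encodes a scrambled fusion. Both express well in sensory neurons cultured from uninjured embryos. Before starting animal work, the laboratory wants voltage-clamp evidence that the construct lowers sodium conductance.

A quick comparison of the two cultures would probably label a working vector inactive. Displacement has little measurable effect on resting neurons, however the competitor is delivered. It lowers conductance in sensitized or injured ones. The likely reason is that protein kinase A brings additional channels to the surface, and these rely on ankyrin to escape endocytosis. The experiment must therefore create that state after the competitor is in place.

1. Allow expression to become established for at least a day, at a vector dose that stimulated neurons tolerate.
2. Allocate most coverslips from each vector to stimulation, and reserve the remainder as resting controls.
3. Apply 250 µM 8-Br-cAMP for 30 minutes at 37°C, finishing just as recording begins. Since sensitization may decay, start coverslips one at a time and allow each the same short recording period.
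4. Confirm that this increases conductance in scrambled-fusion cells. The tetrodotoxin-resistant increase can be modest, so pilot with total sodium conductance, where something near a doubling is plausible.
5. Record fluorescent neurons smaller than 30 µm in sodium-isolating solutions containing 500 nM tetrodotoxin, alternating vectors within each day. Compensate 60–80% of series resistance.
6. Hold at −70 mV and deliver 100 ms pulses from −60 to +60 mV, 10 mV apart.
7. Compute Gmax = Imax/(Vtest − Vrev). Here Imax is peak current density, Vtest is the voltage producing it, and Vrev is the sodium reversal potential.

For one comparison at 80% power, plan on 16 × (SD/difference)² neurons per group. A reduction of around a third is a reasonable starting guess, but the evidence is slender and local pilot values should replace it.

The construct is active if the confidence interval, adjusted for culture, shows lower conductance than in stimulated controls. Reject it only when stimulation demonstrably worked and the interval rules out a minimum effect chosen in advance. Otherwise, repeat the experiment. Lower conductance at rest calls for checks on toxicity and direct block.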